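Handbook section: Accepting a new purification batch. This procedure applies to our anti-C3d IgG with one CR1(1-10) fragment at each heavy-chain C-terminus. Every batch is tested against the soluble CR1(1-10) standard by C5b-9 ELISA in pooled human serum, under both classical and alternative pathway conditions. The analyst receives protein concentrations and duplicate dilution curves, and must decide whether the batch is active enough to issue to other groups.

Two tethered CR1 units give roughly 6 to 12 times the monomer's molar potency in the alternative pathway, but only about the additive twofold in the classical pathway. Bivalent binding to clustered C3b is the likely, though unproven, explanation. Classical convertases form on C4b and appear to benefit less.

1. Confirm the construct. These expectations apply to heavy-chain C-terminal attachment, because N-terminal fusions tend to be weaker. Other linkers, regulators, serum species or multivalent standards need new baselines.
2. Check that batch and standard shared a plate and the same serum-dilution treatment, and that both curves reach both plateaus. Otherwise their IC50 values cannot be compared reliably.
3. Calculate R = IC50(monomer) / IC50(fusion) for each pathway, using moles of intact protein. Report R/2 as the gain per unit so that the two quantities are not confused.
4. **Apply separate limits, initially about 4-15 for the alternative pathway and 1-3 for the classical.** A common target of two understates alternative-pathway potency three- to sixfold, which could exclude sound batches and admit damaged ones.
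5. Replace these limits once independent runs of verified batches exist, using the mean of log R plus or minus three standard deviations. The starting limits are judgments, and the 6- to 12-fold range reflects different constructs and assays, so it cannot predict batch scatter.
6. Review the two results together, because their pattern points to the fault. An alternative R of 1-3 suggests lost bivalency and requires a clipping check, even with a classical pass. Two low values suggest overstated concentration or inactivation. High values suggest a degraded standard, concentration error or aggregation.
7. When qualifying the assay, confirm the pattern by hemolysis and show that the parent antibody is inactive. Compare single-CR1 and untargeted bivalent Fc fusions to distinguish valency from targeting.
8. Test C3d binding independently, since strong inhibition does not prove targeting.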